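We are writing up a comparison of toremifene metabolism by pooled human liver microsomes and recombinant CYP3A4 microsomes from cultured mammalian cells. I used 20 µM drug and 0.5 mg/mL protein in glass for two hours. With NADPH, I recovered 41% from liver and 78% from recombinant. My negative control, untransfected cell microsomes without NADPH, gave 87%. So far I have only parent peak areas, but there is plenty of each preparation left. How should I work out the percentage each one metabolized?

You will need another run, because neither enzyme source has its own no-NADPH control. A hydrophobic drug's non-metabolic loss can differ by tens of percentage points between preparations, even with glass, protein and time held constant. Subtracting from 87% could therefore generate all of the apparent metabolism. For now, state the recoveries and say that both fractions metabolized are undetermined, without an interim estimate.

This effect rests on little evidence, and adsorption is only a suspected cause, so there is no correction factor to apply. Measure it as follows.

1. Set up liver and recombinant microsomes each with and without NADPH, in replicate. This is the essential change. Add a microsome-free blank, and untransfected microsomes with NADPH to detect host activity.
2. Quantify toremifene at zero and at every sampling time, for example 5, 10, 20, 40 and 120 minutes. Compare it with the amount added to catch immediate loss.
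3. Keep plastic contact low and extract every sample the same way. Quenching with an equal volume of acetonitrile does not guarantee full recovery.
4. For each preparation, calculate percent depletion as 100 × (parent without NADPH − parent with NADPH) / starting parent. Label it unresolved if it lies within replicate scatter. Rely on it if it clearly exceeds the loss in reproducible matched controls.
5. Measure metabolites, including N-desmethyltoremifene, against authentic standards, and check your substrate for them as impurities. Percent conversion is 100 × summed background-corrected moles of metabolites / starting moles of parent. Make this the main result if background or scatter rivals depletion. It is a lower bound, since products can be missed or adsorbed.
6. Compare rates only where product rises linearly, since one preparation may plateau hours before the other.
7. Check that products roughly account for depletion. Describe any large gap as unexplained loss, and give the measured concentration beside the nominal 20 µM.

In later runs, share a control only if you have shown that the preparations give equal recovery.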